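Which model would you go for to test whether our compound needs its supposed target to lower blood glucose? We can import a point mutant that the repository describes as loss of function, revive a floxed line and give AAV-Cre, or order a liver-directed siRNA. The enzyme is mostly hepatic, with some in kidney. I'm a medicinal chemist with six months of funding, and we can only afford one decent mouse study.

I'd use the floxed line with AAV8-TBG-Cre, provided you can get the animals in time. It gives near-complete deletion in adult hepatocytes, and that matters because leftover enzyme could let an on-target compound keep working.

Get a delivery date first. Revival often takes three months and usually yields heterozygotes, so breeding an adult homozygous cohort would overrun your funding. Ask labs that published the line for live mice.

- If you can get homozygotes by month three, give about 1 to 2 × 10^11 genome copies intravenously, use a matched control virus, and wait three weeks.
- If revival is the only route, choose GalNAc-siRNA with a nontargeting control. Confirm around 90% protein loss in a few mice first, and accept that persisting drug efficacy will be ambiguous.
- Consider the point mutant only with live cohorts and data showing absent enzyme activity, since "loss of function" can mean partial loss.

Run four groups, control and depleted, each with vehicle or compound. Eight to ten mice per group is typical, but check against your effect size. Measure drug exposure and enzyme activity in liver and kidney, since both liver approaches spare the renal enzyme.

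Include a glucose or pathway-appropriate challenge, because depletion alone may lower glucose enough to hide any further drug effect.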